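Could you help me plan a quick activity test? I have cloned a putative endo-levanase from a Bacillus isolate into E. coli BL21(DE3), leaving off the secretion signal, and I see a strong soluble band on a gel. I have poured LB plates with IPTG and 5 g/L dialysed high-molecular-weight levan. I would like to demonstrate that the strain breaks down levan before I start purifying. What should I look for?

Partly digested levan can make agar cloudier than intact levan does. Your strain could be highly active and produce only a wide turbid halo, which you would dismiss if you were waiting for clearing.

Spot 5 µL of overnight culture beside an empty-vector control and leave the plate at room temperature until morning. Note cloudy and transparent areas separately, and pursue either. Concentrated purified enzyme, if you can borrow some, may show both, with the transparent area in the middle.

For confirmation, remove agar plugs under the growth, in each zone, at its margin and well away from it. Melt them at 100°C and run 0.5 µL by silica thin-layer chromatography against levan, fructose, sucrose, 1-kestose and nystose. A series of oligosaccharide spots, absent from remote and empty-vector agar, supports internal cleavage. If you find mostly fructose, sample a liquid digest over time to distinguish exo activity from prolonged endo-digestion.

Experience with this pattern covers only one enzyme and one levan, so let the chromatogram decide how you score your plates.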